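A yeast colony growing on 8% ethanol, after its synthetic chromosome was supposedly scrambled by Cre recombinase, may contain no rearrangement at all. Indeed, most such colonies can be unchanged. Scrambling kills or delays many cells, which probably hands the advantage to those it misses.

More generally, a taxing process can leave few representatives among a culture's descendants.

**Exercise**

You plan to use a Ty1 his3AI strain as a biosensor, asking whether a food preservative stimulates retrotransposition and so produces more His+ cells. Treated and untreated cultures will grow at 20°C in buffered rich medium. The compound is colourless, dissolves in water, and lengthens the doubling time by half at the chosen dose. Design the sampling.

**Solution**

The signal resides in cells that must keep pace with their neighbours until counted. If they lag, the signal weakens as generations pass. His+ cells correspond to the scrambled yeast, with Ty1 activity as the probable burden. Untreated cultures run through their generations sooner, so a common late harvest could depress the control and falsely incriminate the preservative.

The assay's known behaviour supports this worry. His+ frequency falls with doublings on regrowth, and an early stationary harvest can give an apparent rate roughly six times lower than a mid-exponential one.

Obtain growth curves with and without the compound. Inoculate independent cultures at 5,000 cells/mL and stop each after eleven doublings, near 10⁷ cells/mL, while still exponential. Allow about two days for controls and three for treated cultures. Plate on selective and rich media immediately, with no recovery culture.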